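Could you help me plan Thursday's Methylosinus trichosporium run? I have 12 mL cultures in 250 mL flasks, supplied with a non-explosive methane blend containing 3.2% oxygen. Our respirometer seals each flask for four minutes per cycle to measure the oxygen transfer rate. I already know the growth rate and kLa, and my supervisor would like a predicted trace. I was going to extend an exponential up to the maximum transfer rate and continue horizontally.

Replace that corner with a bend spread over several hours, creeping towards kLa × C*, where C* is oxygen saturation under your blend.

The same uptake removes about six times the share of headspace oxygen that it would in air. Oxygen dips whenever the valves shut and drifts lower as respiration rises, so the driving force weakens while demand grows. This probably contributes to the bend, although the evidence is narrow and the cause unproven.

On Thursday, look for both declines in the raw signal, and expect growth to slow well before the trace flattens.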